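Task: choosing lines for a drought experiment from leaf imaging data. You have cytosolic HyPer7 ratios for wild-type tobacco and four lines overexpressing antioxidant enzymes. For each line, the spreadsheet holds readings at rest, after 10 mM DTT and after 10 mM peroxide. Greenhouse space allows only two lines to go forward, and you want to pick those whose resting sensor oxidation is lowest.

**Likely fault:** A ranking based on each line's own DTT reading can favour the wrong plants. DTT can oxidise HyPer7 in redox-altered tissue, including peroxidase overexpressors. The inflated minimum then makes a line appear well protected.

**Check:** Before ranking, compare 10 mM DTT with mock infiltration at three minutes in every line. Discard any DTT value that is not below mock. The effect is documented only narrowly, in Nicotiana benthamiana, so let this check decide.

**Fix:**
1. Express cytosolic ascorbate peroxidase (APX), without DTT, and verify that it lowers the ratio against a control lacking the added enzyme. Take Rmin from the single treatment that reproducibly reads lowest.
2. Take Rmax from saturating peroxide at three minutes, without this added APX.
3. Rank by 100 × (R − Rmin)/(Rmax − Rmin).
4. If any line lacks a valid floor, use wild-type endpoints throughout, with matched imaging, and label them as such. If maxima differ, use ratios relative to wild-type mock.

**Confirm:** Give a line greenhouse space only if its advantage also appears in the raw ratios.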